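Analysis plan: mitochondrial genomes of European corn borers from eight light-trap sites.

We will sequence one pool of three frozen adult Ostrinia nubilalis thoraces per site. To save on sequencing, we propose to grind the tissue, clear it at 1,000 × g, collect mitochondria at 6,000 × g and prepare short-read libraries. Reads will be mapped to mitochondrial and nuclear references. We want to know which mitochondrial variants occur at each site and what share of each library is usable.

A library made from the 6,000 × g pellet would be called mitochondrial while spending nearly all its reads on the nuclear genome. In cleared thorax homogenates of this moth, that pellet is rich in nuclear DNA. Its supernatant yields a 13,000 × g pellet with a mitochondrial-to-nuclear ratio hundreds of times higher, so the proposal is amended as follows. The procedure works with frozen tissue, and all spins will last 10 minutes at 4 °C.

1. We will homogenize each pool in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, and set aside a small aliquot as the baseline.
2. We will remove debris at 1,000 × g.
3. We will spin the cleared liquid at 6,000 × g and transfer the supernatant to a fresh tube. This liquid is the sample.
4. We will spin it at 13,000 × g and extract DNA from the resulting pellet and from the baseline aliquot.
5. We will assay both extracts by qPCR for one mitochondrial gene and one single-copy nuclear gene. Taking ΔCt = Ct(nuclear) − Ct(mitochondrial), we will report enrichment as E = 2^(ΔCt of pellet − ΔCt of homogenate).
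6. We will predict each library's mitochondrial share as Ep/(1 − p + Ep), where p is the share in unenriched reads. Since the actual share can fall somewhat short of this, we will order reads with a margin.

The budget will assume that about a quarter of reads are mitochondrial, compared with less than one percent from total DNA. After mapping, we will report the observed share and the variants for each site. All eight libraries will be built from the 13,000 × g pellets.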